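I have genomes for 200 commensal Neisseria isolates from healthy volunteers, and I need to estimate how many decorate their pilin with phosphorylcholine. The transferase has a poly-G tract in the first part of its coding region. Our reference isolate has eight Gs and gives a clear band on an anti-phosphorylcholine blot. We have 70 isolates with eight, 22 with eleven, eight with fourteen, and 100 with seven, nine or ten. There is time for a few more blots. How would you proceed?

The usual approach labels every in-frame tract ON, and its flaw is assuming that a full-length protein is a working one. Relative to your reference, eleven Gs insert one glycine and fourteen insert two. A single added glycine can be enough to leave no detectable phosphorylcholine. This is known for only one enzyme, with no established mechanism, so your longer alleles need testing before you call them either way.

Begin with the spreadsheet, giving frame and function a column each. Calculate d = length − 8. Where d is zero and the rest of the gene matches the reference, predict ON. Where d is not a multiple of three, predict OFF, as so early a frameshift should destroy the enzyme. Mark eleven and fourteen as in frame but unresolved. If your software demands ones and zeros, give these 30 isolates missing values. This is the decision that most affects your estimate.

Next, write down the provisional answer. Assuming all 70 match the reference, the predicted active fraction lies between 70/200 and (70 + 30)/200, or 35% to 50%. Scoring by frame alone would present the top of that range as the answer.

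Then spend your blots on several independent isolates with eleven and several with fourteen. Include the reference and a frameshifted isolate, and resequence the tract from the very cultures you lyse, in case it has slipped. Use denatured samples, because nearby glycans can mask phosphorylcholine on intact cells. Probe for pilin too, since its expression can switch independently and a lane without pilin says nothing about the transferase.

Finally, assign each length ON if the modification is consistently there, or OFF if it is consistently undetectable, and recalculate the fraction. Where isolates with the same allele differ, look at the rest of the pathway before deciding.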